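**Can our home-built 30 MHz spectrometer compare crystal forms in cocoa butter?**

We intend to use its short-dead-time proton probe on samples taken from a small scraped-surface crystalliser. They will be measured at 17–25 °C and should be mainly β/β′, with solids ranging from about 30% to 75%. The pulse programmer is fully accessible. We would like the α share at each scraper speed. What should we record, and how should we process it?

**Best answer**

Record a free induction decay of about 100 µs with a CPMG train after it, long enough to cover the liquid relaxation. Then analyse them together using restricted distributions.

The tempting shortcut is three terms: Gaussian α, liquid, and one damped sinc at A = 0.2 µs⁻¹. For β/β′-rich cocoa butter, this produces α amounting to roughly a fifth of the signal that diffraction does not find. Around one-third solids, it can reverse which form appears dominant. Distributions eliminate most of the excess. That advantage is known at 23 MHz, for one instrument and one butter at 0–25 °C, so expect it on your system but verify it.

Describe α with twenty Gaussians, exp[−½(t/T)²], whose T values run linearly from 11 to 13 µs. Describe β/β′ with forty functions exp[−½(Bt)²]·sin(At)/(At), whose A values run linearly from 0.145 to 0.190 µs⁻¹. Complete the model with three banks of a hundred exponentials, exp(−t/T), on logarithmic grids. The 17–45 µs bank also belongs to β/β′, the 50 µs–2 ms bank is semisolid, and the 2 ms–1.2 s bank is liquid.

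Find the best B for your spectrometer's data, beginning around 0.06 µs⁻¹, and hold it constant afterwards. Fit the full record with nothing free except non-negative amplitudes. Each class's share is its amplitude sum over the grand total, with both β/β′ contributions combined.

For verification, run both models on α-free controls across your temperatures and solids range, plus an α-rich control. Well-tempered cocoa butter is a suitable α-free material at your temperatures. Look for almost no α in those controls and mainly α in the other. Expect either model to assign about a fifth of an all-α sample's signal to β/β′.

If the simple model passes, you can keep it and drop the echoes. Otherwise, adopt the distributions once they pass, quote the shares as semi-quantitative, and confirm decisive differences between speeds by diffraction.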